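An electrophysiologist naturally assumes that a light-driven pump which gives no current in frog eggs is inactive. Yet a fluorescent protein, or even a short tag, fused directly to its tail can silence a good pump, possibly by obstructing it or hindering its delivery to the surface.

Likewise, an enzyme that closes rings in peptides can seem dead because its test peptide carries a FLAG tag, whose dense charge may be responsible. A more neutral tag can restore ring formation. In both cases, something added for detection helps to determine the result.

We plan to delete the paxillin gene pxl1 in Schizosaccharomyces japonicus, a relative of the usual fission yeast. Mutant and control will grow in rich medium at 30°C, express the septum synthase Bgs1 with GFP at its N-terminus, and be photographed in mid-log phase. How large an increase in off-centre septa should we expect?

Here too, a protein that does the work under study carries an attachment, which can change how it works. Bgs1 corresponds to the pump or peptide, and septum position to the current or ring yield. Those examples suggest lost function, but cannot tell us the direction here.

In S. pombe, the direction is known to be rescue. GFP-Bgs1 partly suppresses the ring sliding and septation defects of pxl1Δ, and reportedly helps another ring mutant. Normal septa are already centred, so the gap between strains narrows. In S. japonicus, suspect an underestimate of Pxl1's contribution, but predict no figure until you have checked.

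1. Build control and deletion strains, each with tagged and untagged Bgs1, keeping other markers identical.
2. Stain all four with Calcofluor White.
3. Count septa lying more than 10% of cell length from the middle.
4. Report the effect from the untagged pair. A smaller gap in the tagged pair would indicate suppression.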